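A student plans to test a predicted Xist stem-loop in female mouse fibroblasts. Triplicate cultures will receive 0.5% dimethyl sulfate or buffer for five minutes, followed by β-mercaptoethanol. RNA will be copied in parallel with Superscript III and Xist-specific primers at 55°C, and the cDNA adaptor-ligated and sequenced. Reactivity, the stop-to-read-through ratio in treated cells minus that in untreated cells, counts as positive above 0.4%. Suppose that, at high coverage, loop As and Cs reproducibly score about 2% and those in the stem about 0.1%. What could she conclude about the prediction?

Dimethyl sulfate methylates the pairing faces of exposed adenines and cytosines, and these adducts stop reverse transcriptase. The loop scores five times the threshold and twenty times the stem, so the issue is whether anything else in the procedure could produce that contrast.

The quench deserves attention because any dimethyl sulfate surviving into extraction could modify RNA that has lost its proteins and native fold. However, β-mercaptoethanol in excess consumes the reagent quickly, and it neither removes these methyl groups nor appreciably cleaves RNA under such conditions. Substantial modification after denaturation would also label the stem, which stays at 0.1%. The methylation itself could loosen a helix, but at 2% per reactive base, most copies of a short hairpin carry no adduct, leaving little opportunity for one hit to promote another.

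Copying and ligation could also distort the pattern. Superscript III can stall at stable structures even at 55°C, but those stops occur in the untreated RNA too and are subtracted. Adaptor ligation favours some cDNA ends, which can alter individual peak heights. To explain this result, though, it would have to suppress stops roughly twentyfold along both stem arms while sparing the loop between them, which is unlikely.

The remaining limit is that protection does not identify its cause. Xist is heavily bound by proteins, and a base could be shielded by one of them or paired with a distant sequence. That matters for claiming exact base pairs, although two protected, complementary arms around a reactive loop are most simply explained by the hairpin predicted beforehand.

She can therefore conclude that the data support the predicted stem-loop in these fibroblasts: its loop As and Cs are accessible and its stem As and Cs are protected in most of the sampled molecules. Establishing the exact partners would take disruptive and compensatory mutations, but the result stands as good evidence for the prediction.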